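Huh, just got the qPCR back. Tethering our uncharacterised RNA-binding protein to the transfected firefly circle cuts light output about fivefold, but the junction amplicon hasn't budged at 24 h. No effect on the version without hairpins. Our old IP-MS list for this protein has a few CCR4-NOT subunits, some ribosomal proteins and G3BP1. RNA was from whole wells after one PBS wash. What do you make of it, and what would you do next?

The repression looks real, but I wouldn't call it translational yet. After lipid transfection, much of the cell-associated RNA is stuck in endosomes or on surfaces, and one PBS wash won't remove it. Your protein could destroy most of the small, translated pool without moving the total.

That leaves three explanations, in the order I'd consider them:

- Decay is hidden by undelivered RNA. A circle has no tail for CCR4-NOT to shorten, so this would require an initial endonuclease cut.
- Translation is repressed. CCR4-NOT can do this independently of deadenylation, through partners such as DDX6, although the effect depends on the IRES. Sequestration is also possible, but G3BP1 and ribosomal proteins are common IP background.
- The circle is cut, but the junction fragment survives. A short amplicon cannot tell you that the molecule is intact.

Next I'd repeat the experiment, removing the complexes after four hours and collecting at 4, 8 and 24 hours. Trypsinise and wash the cells, then release the cytosol with about 25 to 50 µg/mL digitonin, which leaves most endosomal cargo behind. Measure the junction, the firefly coding region and a region beside the hairpins, normalised to a cotransfected control RNA. Include the tethering domain alone, plus an siRNA against firefly to show that you can detect loss. A cell-free well given complexes and washed the old way will reveal how much signal came from the plastic.

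If cytosolic RNA falls, pursue decay. If the amplicons disagree, look for cleavage by northern blot. If intact circle persists, run a polysome gradient, where a shift into lighter fractions would support an initiation block. Should delivery background remain troublesome, electroporate the circle or express it from a backsplicing plasmid, checking for linear by-products.

After that, test whether CNOT1 knockdown relieves repression, and repeat the IP with RNase to see whether the association is merely bridged by RNA. CCR4-NOT is a credible lead, since its subunit CNOT7 can repress a circle when tethered, even without catalytic activity, though whether that involves decay is unsettled.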